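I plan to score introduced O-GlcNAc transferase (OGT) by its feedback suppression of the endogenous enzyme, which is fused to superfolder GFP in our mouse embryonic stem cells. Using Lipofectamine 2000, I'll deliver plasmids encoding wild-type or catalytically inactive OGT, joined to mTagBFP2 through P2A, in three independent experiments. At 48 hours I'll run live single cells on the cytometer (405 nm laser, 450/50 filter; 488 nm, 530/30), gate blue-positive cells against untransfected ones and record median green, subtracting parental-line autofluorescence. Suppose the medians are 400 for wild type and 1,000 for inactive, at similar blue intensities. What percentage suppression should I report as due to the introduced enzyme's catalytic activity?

The straightforward figure is 60%, calculated as 100 × (1 − 400/1,000). The inactive construct is the right denominator because it shares the transfection stress, expression burden and non-catalytic interactions of the wild type. P2A also makes blue intensity a reasonable guide to how much OGT each population is translating.

That figure could be distorted if mTagBFP2 contributed appreciably to the green channel, since subtracting parental autofluorescence would not remove it. An equal addition to both medians would make the suppression look smaller. For example, you would need about 100 units of spillover to disguise a true 67% as 60%. However, mTagBFP2 is barely excited at 488 nm, and your green signal is collected from that laser, so its contribution should be far too small to matter.

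The straightforward reading therefore holds. Calculate the percentage within each of your three experiments, give the mean and spread, and report about 60% activity-dependent suppression of endogenous OGT–GFP at 48 hours, relative to the catalytically inactive control.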